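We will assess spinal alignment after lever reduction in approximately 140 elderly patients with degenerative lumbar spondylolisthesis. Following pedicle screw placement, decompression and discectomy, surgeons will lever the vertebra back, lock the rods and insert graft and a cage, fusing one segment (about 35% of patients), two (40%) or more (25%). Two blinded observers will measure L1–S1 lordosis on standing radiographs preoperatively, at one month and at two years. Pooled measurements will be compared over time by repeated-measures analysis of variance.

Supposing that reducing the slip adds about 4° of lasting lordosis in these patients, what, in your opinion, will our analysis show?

My first thought is that each patient serves as their own control, so stable differences in anatomy cancel, as does any constant observer bias. What doesn't cancel is everything else that happens between radiographs, since reduction comes with decompression, a cage and fusion.

Could the longer fusions hide the gain? Fixing several segments too flat can cost lordosis, and 65% of these patients have at least two fused. To erase a pooled gain of 4°, though, that group would have to lose about 6° on average through fusion alone. With contoured rods and a cage supporting disc height, I would expect roughly preserved or slightly increased lordosis. Some patients will flatten, but a systematic loss that large seems unlikely. Mixing fusion lengths should mainly widen the spread of the changes.

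I also wonder whether patients stand the same way at each visit. Before surgery, many stoop to relieve stenosis, so decompression may itself restore some lordosis. At one month, pain and guarding may temporarily flatten the back. I would allow roughly a few degrees for these effects, which could blunt the early reading but should, if anything, add to the gain at two years.

That leaves the question of whether 4° stands out from the scatter. If individual changes have a standard deviation of roughly 8–10°, 140 patients give a standard error near 0.8°. The assumed gain is about five times that, leaving room for some dropout.

So I expect a statistically significant effect of time, with mean L1–S1 lordosis roughly 4°, or a little more, above baseline at two years, and possibly a smaller rise at one month. Pooling fusion lengths is unlikely to conceal it. I would report this as the change after the whole operation, since the analysis cannot separate the lever reduction's share.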